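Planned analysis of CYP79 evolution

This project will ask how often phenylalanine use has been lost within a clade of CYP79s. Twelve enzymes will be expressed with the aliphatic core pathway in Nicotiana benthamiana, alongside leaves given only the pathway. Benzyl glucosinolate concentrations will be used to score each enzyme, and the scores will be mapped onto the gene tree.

Scoring will use unsubtracted concentrations. An active CYP79 can abolish the leaf's background benzyl glucosinolate, so subtraction could turn weak activities into false evolutionary losses.

We will add CYP79D2, which does not use phenylalanine, as a second control at matched downstream doses, and tabulate both controls beside every enzyme, naming the pathway. A significant excess over pathway-only leaves will score as positive. Background-level signals could come wholly from host or enzyme, so they will enter the tree as unknown. Any loss that hinges on them will be claimed only after a direct assay.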